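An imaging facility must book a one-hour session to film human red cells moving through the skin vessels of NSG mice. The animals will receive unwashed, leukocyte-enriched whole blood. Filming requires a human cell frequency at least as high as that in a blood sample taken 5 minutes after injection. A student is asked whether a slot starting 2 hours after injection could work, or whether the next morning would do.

A hasty forecast of steady decay would reject the 2-hour slot, which is probably usable.

**1. Why could that slot work?**

By 5 minutes, some human cells are already sequestered, so the reference sample sits at a low point. With this preparation they apparently re-enter the blood, lifting the frequency above the reference over 2–4 hours. The forecast should therefore rise from its first point without dipping. Few cells will remain by the next day.

**2. How should the student confirm the booking?**

She should run a pilot at the intended dose and body weight, adding about 20 µl of washed fluorescent mouse red cells. She measures the human-to-tracer ratio before injection, then samples frequently from 1 minute and again at 2 and 3 hours. Each blood ratio divided by the injected ratio gives the fraction circulating. A rise against a steady tracer supports the booking.

**3. What can she not promise?**

She cannot promise a particular peak. Rebound is variable, rests on limited evidence, and weakens if the blood is washed.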